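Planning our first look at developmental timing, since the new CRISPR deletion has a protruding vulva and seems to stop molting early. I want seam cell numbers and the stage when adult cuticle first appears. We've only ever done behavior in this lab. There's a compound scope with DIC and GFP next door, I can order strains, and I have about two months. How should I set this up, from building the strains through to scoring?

I'd cross in a seam marker and an adult cuticle reporter separately, and keep the unmarked deletion as your baseline for alae by DIC.

1. This week, order JR667 (wIs51, scm::GFP), a col-19::gfp strain such as one carrying maIs105, and lin-28(n719) as a precocious control from the CGC. Check that the markers aren't close to your gene.
2. In weeks 1 to 4, outcross the deletion at least twice and cross in the reporters, following it by PCR. Use deletion-carrying males if the vulva prevents mating. Keep two independent lines, plus unmarked mutant and wild-type siblings.
3. Meanwhile, practice on controls, using 2 to 3% agarose pads, 10 mM levamisole and 100x oil. Alae are fine lengthwise ridges at the lateral surface.
4. In weeks 5 to 7, grow animals from two-hour egg lays at 20°C. Score late L3, early L4, late L4 and young adults, staging by gonad because the vulva is abnormal.
5. Score 20 to 30 per genotype and stage, blind, in three runs. Count seam nuclei on one side, and record col-19::gfp and absent, partial or complete alae.
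6. Compare alae in marked and unmarked mutants side by side. Integrated scm::GFP can nearly erase precocious alae in lin-42 nulls, though your mutant may be unaffected. If either reporter shifts the result, time the adult cuticle by alae in the unmarked deletion and use scm::GFP just for cell counts.

Wild type has 16 seam cells per side and makes adult alae at the fourth molt. Alae at the third molt indicate precocious development, and about 11 seam cells suggests a skipped L2 proliferative division.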